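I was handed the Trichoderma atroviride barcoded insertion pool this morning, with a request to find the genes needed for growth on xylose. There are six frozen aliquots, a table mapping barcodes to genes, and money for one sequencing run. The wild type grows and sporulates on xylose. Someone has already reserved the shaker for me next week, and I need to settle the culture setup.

I'll release the shaker, because liquid-grown mycelium can give nearly unrelated replicates, correlating around 0.1, perhaps because lucky germlings take over. New conidia from agar should give nearer 0.6. I'll save a starting sample, plate fresh spores on 1% xylose and 1% glucose minimal agar, and harvest and mix each replicate's conidia after about 84 hours at 28 °C. Hits must be depleted against both the start and glucose, which weeds out generally poor sporulators. The evidence is limited, so I'll check replicate agreement before believing any list.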